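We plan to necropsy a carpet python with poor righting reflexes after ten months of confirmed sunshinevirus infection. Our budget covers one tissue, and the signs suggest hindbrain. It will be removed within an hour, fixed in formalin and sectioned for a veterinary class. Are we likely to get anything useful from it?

Best answer: Following the signs to an organ can mislead late in an infection, because injured tissue need not contain a recoverable agent. In pythons like yours, brain fails in virus culture despite its lesions, possibly because some of the injury is immune-mediated. That is why isolation relies on a filtered, high-load oral-cloacal swab and pooled liver and kidney.

For that mismatch to hurt you, however, your method has to require live virus. Your specimen is going into formalin, and the students will be looking at the damage itself. Brain is where lesions occur most consistently, so you are likely to get informative slides. Fix and section the hindbrain as planned.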